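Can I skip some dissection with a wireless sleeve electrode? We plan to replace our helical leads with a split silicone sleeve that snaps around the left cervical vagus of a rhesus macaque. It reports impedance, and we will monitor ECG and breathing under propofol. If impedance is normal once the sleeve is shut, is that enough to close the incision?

Your sleeve shuts around everything you lift with the vagus, just as a helix does. In the rhesus left neck, that may include the sympathetic trunk, which usually runs alongside and occasionally merges with it. Impedance can be normal with both inside, and both can receive current. Limited evidence suggests that this can raise heart rate.

Keep the dissection. Free about 3 cm of vagus and trace the trunk throughout, suspecting a merger wherever it disappears. Separate it, delicately opening the shared sheath only if the two are merged, because that risks fiber injury. Shut the sleeve with the trunk visibly outside.

With the animal breathing spontaneously, give 30-second biphasic trains at 30 Hz and 100 µs per phase, at least 30 seconds apart. Step up within 0.2–2 mA until breathing slows. Helical cuffs slow it from about 1 mA with little cardiac change, but find your sleeve's own threshold.

Should the heart speed up, open the sleeve, look for sympathetic tissue, reseat it and test again before you suture.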